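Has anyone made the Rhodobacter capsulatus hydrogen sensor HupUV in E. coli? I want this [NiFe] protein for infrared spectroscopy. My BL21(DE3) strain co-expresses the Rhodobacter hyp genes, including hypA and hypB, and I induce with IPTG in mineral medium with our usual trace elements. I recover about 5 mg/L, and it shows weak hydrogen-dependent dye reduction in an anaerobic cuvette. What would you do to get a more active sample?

Start by finding how much nickel your culture needs. BL21 has weak nickel uptake, and a routine trace mix may leave you purifying protein with unfinished active sites.

Borrowing a number is unreliable. Your nearest guide, the Cupriavidus necator regulatory hydrogenase made with IPTG, can become more active up to 100 µM, even when a transporter is supplied. Yet the soluble enzyme from that species needs only 1 µM in M9 autoinduction, transporter or no transporter, and 25–100 µM brings no improvement or a loss. Whether enzyme, medium or induction explains this is unresolved. Both figures are thinly supported and labs differ, so test them on HupUV as follows.

1. Divide your yield in mg/L by the mass in kDa per nickel site. Taking roughly 100 kDa, you need 0.05 µM. Treat this as a lower limit, since cells capture only some of the supply.
2. Check your construct. Keep hypA and hypB, and consider adding the permease HoxN1. With the soluble Cupriavidus enzyme, heavy supplementation restores only part of what is lost without HypA and HypB, and does not match the permease's effect.
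3. Make nickel-free trace elements, then set up triplicates with 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2. Even if space is tight, cover 1 through 100 µM.
4. Induce identically, grow cool to allow maturation, and take matched samples at several times. Track density, as 500 µM is likely to hinder growth.
5. Process all samples alike and measure dye reduction per milligram of protein, subtracting a blank without hydrogen.
6. Pick the lowest concentration whose activity matches the best within replicate scatter.

Should the whole curve stay low, investigate induction and lysis as well. Run it again if you add a permease or move to rich medium, which binds nickel.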